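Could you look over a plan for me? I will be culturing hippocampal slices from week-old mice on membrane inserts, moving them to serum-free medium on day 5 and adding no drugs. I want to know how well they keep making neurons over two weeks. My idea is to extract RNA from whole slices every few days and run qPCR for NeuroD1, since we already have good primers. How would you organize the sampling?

Whole-slice RNA pools transcripts from every cell, whatever its age. In these cultures its NeuroD1 content stays roughly level while new granule cell production drops about ninety percent within a week, so your assay would miss the loss. Measure doublecortin (DCX) instead. Harvest freshly cut slices as day 0, since much of the fall comes early, then sample around days 3, 7 and 15. Use replicate pools of four to six slices, normalize to ribosomal protein S12 and divide by day 0. DCX understates the decline, so report only its direction. If you later test treatments, count newborn cells.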